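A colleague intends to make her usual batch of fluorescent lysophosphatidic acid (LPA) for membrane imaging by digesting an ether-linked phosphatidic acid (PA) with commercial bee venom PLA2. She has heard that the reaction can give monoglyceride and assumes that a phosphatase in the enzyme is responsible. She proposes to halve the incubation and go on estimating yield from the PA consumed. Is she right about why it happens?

Digests of this substrate can indeed contain a product that migrates as monoglyceride, although how much is unknown. Phosphatase acting on the new LPA is only one possible source, since an impurity in the PA or its breakdown could also account for it. A shorter incubation is a sensible first try, but its benefit has not been shown.

The main change she needs is to quantify isolated LPA by phosphate assay, because any PA that ends up as monoglyceride inflates her present estimate. Adding 32P would not expose the extra lipid, as it has no phosphate and any released label leaves in the aqueous wash.

She should also compare the digest with an enzyme-free incubation on a primuline-stained plate, developed in hexane/diethyl ether/acetic acid at about 60:40:1. A monoglyceride standard, loaded at the lowest level that would disturb her imaging, must be seen away from the origin. If both samples lack the spot, she can use the batch. If both have it, she should look first at her substrate and handling. If it is confined to the digest, she should purify the LPA by preparative TLC and stain it again before imaging.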